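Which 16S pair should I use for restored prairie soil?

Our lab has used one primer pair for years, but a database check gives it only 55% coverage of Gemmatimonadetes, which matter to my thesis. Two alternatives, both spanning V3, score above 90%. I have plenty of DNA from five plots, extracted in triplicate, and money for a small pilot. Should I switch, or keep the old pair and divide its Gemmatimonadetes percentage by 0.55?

Don't divide, because you may be enlarging a number that is already too high. That 55% is the fraction of database sequences passing a cutoff. Your reads instead follow pᵢaᵢ / Σ(pⱼaⱼ), where p is starting gene share and a is fold amplification. A mismatched phylum comes out ahead whenever its amplification beats the community average. Lenient annealing, competitors with worse matches, or unusual local lineages could each allow that.

Spend the pilot money as follows, giving priority to steps 3 and 4.

1. Evaluate all three pairs against an up-to-date database, using both total mismatches and PrimerProspector's weighted scores. The more forgiving totals may resemble real sequencing more closely. Eliminate nothing yet.

2. Sequence your fifteen extracts with every pair, exactly as you would for the thesis.

3. On the same DNA, run qPCR for Gemmatimonadetes, other flagged or dominant groups, and total bacteria, preferably with two assays for the total. Use plasmid standard curves and examine efficiencies and melting curves. Each group's qPCR share is its copies divided by total copies.

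4. Divide read share by qPCR share for each group and pair. Look for ratios above one as well as below it, judged against the spread of your triplicates. An apparent shortage in several groups can come from one inflated group. Also compute the rank correlation across groups.

5. Classify the reads in each length peak before tightening size selection. Many Alphaproteobacteria give shorter V3 products, so an extra peak may be real.

6. Pick the best balance of qPCR agreement, richness at equal depth, reproducibility and low organelle content. Resolve consequential disagreements with shotgun sequencing or a mock community, as qPCR primers are fallible too.

The evidence for such reversals is narrow and supplies neither a proven mechanism nor a correction factor. Mismatches near the 3′ end can still cause real losses, and stricter annealing may worsen them, so repeat the check if you change the temperature.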